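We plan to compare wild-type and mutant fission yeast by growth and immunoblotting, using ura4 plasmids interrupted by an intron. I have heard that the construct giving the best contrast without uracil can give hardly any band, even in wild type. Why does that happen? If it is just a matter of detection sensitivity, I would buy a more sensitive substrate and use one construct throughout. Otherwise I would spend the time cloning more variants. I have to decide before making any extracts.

Only part of the explanation is known. Moving the branchpoint farther from the 3′ splice site can reduce splicing, and a reporter weakened in this way can yield little product in either strain. Why it still separates them on plates is unsettled. Cells may need less product to grow than a blot needs for detection, but nobody has shown this, so it is no basis for counting on a new substrate.

You can derive the choice from what each assay has to display.

1. A plate comparison needs wild type to grow and the mutant to grow poorly. A weak reporter gives that pattern, whereas an intermediate one lets both grow.

2. A blot comparison needs a measurable reference. Let W and M be the wild-type and mutant bands after subtracting background and correcting for loading. The result is M/W, and if W is barely above background, small errors in either band swamp the ratio.

3. The blot also needs M to be visibly below W. An intermediate reporter gives a clearer protein difference than the weak one, despite its poorer contrast on plates.

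4. Success in the first comparison therefore does not guarantee success in the second, and each needs its own selection of reporter.

To make those selections, build a spacing series that runs from efficiently to poorly spliced, and transform every member into both strains. Spot fivefold dilutions without uracil and read them after three days at 30°C. Blot equal amounts of extract from the same transformants, with the efficient construct in wild type as a detection control. Pick the weak member that best separates growth, and the intermediate member that gives a clear W with a lower M.

Spend the time on cloning, and use those two reporters for their respective assays.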